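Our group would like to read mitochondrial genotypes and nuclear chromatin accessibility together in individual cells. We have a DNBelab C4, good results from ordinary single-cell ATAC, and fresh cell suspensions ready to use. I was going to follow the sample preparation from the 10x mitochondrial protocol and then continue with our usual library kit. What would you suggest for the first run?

Swap that protocol's formaldehyde for cold absolute methanol. With formaldehyde on C4, expect under a fifth of fragments to be mitochondrial. Methanol can deliver half or more and improves transcription start site enrichment too, possibly because it leaves no crosslinks to obstruct PCR after encapsulation.

Give washed cells 10 minutes on ice in 1 mL of the precooled methanol. Collect them at 300 × g for 5 minutes at 4°C, rinse in cold PBS, and permeabilize them whole. This has not been widely tested, so verify the yield on a small sample.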